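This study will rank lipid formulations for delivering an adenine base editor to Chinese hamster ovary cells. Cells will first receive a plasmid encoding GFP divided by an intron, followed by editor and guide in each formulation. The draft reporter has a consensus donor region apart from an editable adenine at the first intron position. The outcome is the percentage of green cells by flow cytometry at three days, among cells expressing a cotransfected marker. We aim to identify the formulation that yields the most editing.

The draft reporter will be replaced before formulations are ranked. With consensus flanks, a single donor substitution is expected to leave many cells green, probably through retained U1 pairing and high plasmid dosage. Counting those cells as edited would inflate every estimate and obscure differences.

Candidate sensors will therefore carry two defects, either at both donor bases or at one donor base and a flank. One adenine edit must leave a single tolerated defect. Each candidate and its cloned edited product will be transfected without editor, beside the parent. A pair qualifies only if the candidate matches marker-only background and the product is strongly positive. Qualification is essential because the rule derives from one intron in human and mouse lines, and hamster cells may differ.

The primary endpoint will be percent positive with editor divided by percent positive for the cloned product, under identical gates. Intensity will be secondary, since percentages can saturate. Nickase-only wells must remain at background. Edited reporters will be sequenced, and bystander products will be cloned and tested for lost fluorescence.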